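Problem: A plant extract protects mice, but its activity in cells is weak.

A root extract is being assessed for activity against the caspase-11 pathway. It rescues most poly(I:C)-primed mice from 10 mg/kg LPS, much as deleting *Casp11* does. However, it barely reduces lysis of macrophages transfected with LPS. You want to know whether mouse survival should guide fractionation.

Cause: Such rescue can arise because moderate LPS doses may kill through TLR4 and caspase-11 together, even after priming. An extract blocking only TLR4 would protect too.

Remedy: Find the smallest challenge that reliably takes primed *Tlr4*−/− mice to humane endpoints, monitoring for more than two days. Start near 25 mg/kg in PBS and verify locally, since that value rests on a single colony. *Casp11*−/− mice must still fare better, although only around one in four may live. Keep that dose regardless, and pursue the extract for this pathway only if it protects *Tlr4*−/− mice relative to vehicle.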